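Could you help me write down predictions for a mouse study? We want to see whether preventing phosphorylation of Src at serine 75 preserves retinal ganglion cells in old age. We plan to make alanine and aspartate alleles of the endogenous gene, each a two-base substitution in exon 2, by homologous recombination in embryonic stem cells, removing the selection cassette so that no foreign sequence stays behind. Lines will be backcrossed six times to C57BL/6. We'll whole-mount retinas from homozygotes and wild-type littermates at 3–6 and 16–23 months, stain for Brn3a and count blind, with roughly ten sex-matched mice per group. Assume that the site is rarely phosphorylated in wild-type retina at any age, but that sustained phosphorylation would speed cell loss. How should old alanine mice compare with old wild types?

The key detail is that serine 75 is rarely phosphorylated in wild-type retina, even in old age. An alanine substitution can only remove phosphorylation that would otherwise occur, so both genotypes will spend their lives with Src almost entirely unphosphorylated at this site. For alanine to protect, rare phosphorylation events would have to cause a substantial share of normal cell loss, whereas your assumption is that harm comes from sustained phosphorylation. Any small benefit would probably be lost in the variation among ten mice per group.

I would therefore predict that old alanine mice will have about the same Brn3a-positive cell density as old wild types. Young counts should also match, and any age-related decline should be similar in both.

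The aspartate line is where a difference should appear. If aspartate mimics the phosphate adequately, those mice should lose cells faster and have lower counts at 16–23 months. That pattern would support the idea that persistent modification of this site is harmful, while normal ageing proceeds largely without it.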